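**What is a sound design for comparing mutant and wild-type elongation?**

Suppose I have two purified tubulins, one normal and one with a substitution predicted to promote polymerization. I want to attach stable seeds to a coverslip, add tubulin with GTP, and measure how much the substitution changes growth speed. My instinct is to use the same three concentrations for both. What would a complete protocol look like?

Your design is right provided both proteins grow at those concentrations, so establish that first. An assembly-promoting mutant can be fully active and still give no usable seeded growth there. Yeast β-T238A nucleates excessively in the wild-type range, yet can be measured about threefold lower, where wild type does not grow. Your three points alone could lead you to discard good protein.

1. Run a dilution series of pure mutant, starting in the wild-type range and going well below it, say tenfold. Include wild type to show that the seeds and buffer work. This step decides everything else.
2. If both grow at the same concentrations, compare them directly.
3. If the mutant grows only in a separate range, measure it at several points there. Fit rate = slope × concentration + intercept for each protein and compare slopes, since raw speeds would confound the mutation with concentration.
4. If it grows nowhere, try a 1:1 blend with wild type. Pick totals at which pure wild type grows but half as much does not, and run pure wild type at those totals too. For yeast tubulin on porcine GMPCPP seeds at 30°C, use 0.5, 0.7 and 0.9 µM.
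5. Run the wild-type half by itself, here 0.25, 0.35 and 0.45 µM. The yeast cutoff near 0.5 µM rests on informal observation, and these chambers check it cheaply.
6. Count the blend as working if it elongates seeds while that half alone does not.

Blending works for yeast α-V410A, where you can expect roughly double the wild-type slope. It remains open whether it helps other mutants, works at other ratios, or beats switching seeds.

Use pure mutant whenever it has a workable range. Failing that, try the blend and name it as a blend beside every rate.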